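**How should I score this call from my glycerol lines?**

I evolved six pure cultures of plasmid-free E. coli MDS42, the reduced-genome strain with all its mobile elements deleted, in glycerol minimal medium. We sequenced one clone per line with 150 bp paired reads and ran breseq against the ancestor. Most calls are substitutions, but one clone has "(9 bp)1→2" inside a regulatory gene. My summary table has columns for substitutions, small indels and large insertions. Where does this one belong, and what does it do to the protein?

**Best answer**

Put it under small indels. A call like this needs a second look in genomes with active insertion sequences, because those elements often duplicate a few target bases as they land, and breseq may report the duplication while omitting the kilobase or so between the copies. Your MDS42 cultures have no such elements to move, so read the entry as written. It is a tandem duplication that adds nine bases and preserves the reading frame. Unless it creates a stop codon, the protein gains three amino acids.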